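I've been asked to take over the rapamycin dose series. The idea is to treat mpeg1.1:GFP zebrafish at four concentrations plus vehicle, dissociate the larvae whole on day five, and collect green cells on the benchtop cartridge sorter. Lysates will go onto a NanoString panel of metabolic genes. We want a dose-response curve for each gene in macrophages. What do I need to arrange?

I should count how many sorted cells are really macrophages, at every dose, before lysing anything for the panel. Green cells from whole larvae this age include neutrophil-marked, metaphocyte-marked, dendritic-like, NK-like and skin/collagen cells. NanoString reads a pooled lysate just as bulk sequencing does. If rapamycin changes who is in the pool, I could draw a lovely curve for a gene that macrophages never regulate.

So I'll order HCR probes, with *mfap4* in one channel and *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2* sharing another. I need to verify each in intact larvae and keep a probe-free slide. I'm setting the bar now at 95% of cells showing just *mfap4*. That number won't tell me why any others came through.

If a dose misses, my first attempt will be a red *mfap4* cross, gating live singlets with both colors. I can't assume that cleans things up or keeps every kind of macrophage, so I'll stain again, green-only leftovers included. If all doses pass, I run the panel. If they don't, I take the series to single-cell RNA-seq.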